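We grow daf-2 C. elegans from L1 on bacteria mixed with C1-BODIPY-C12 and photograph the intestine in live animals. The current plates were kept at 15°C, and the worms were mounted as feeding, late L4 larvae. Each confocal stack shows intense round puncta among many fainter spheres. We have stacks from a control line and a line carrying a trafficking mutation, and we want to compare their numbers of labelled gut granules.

What this dye shows depends on developmental stage. In newly formed daf-2 dauers, the bright structures are predominantly lipid droplets, so counting them as gut granules would score the wrong organelle. That assignment is tested by seeing whether the pattern persists in a mutant without gut granules, such as glo-4. These worms, however, grew at 15°C and are feeding L4 larvae. The usual reading applies, with gut granules bright and droplets faint, so go ahead with the standard count.

1. Record the stage and temperature with each stack. The interpretation rests on stage, which the daf-2 genotype alone does not tell a later reader.
2. Confirm that both lines had the same dye exposure and microscope settings. You will select objects by intensity, so a difference in either could change the count.
3. Outline the same intestinal region in every animal, because granule density can vary along the gut.
4. Subtract background and choose a threshold on the control images that keeps the intense puncta and excludes the faint spheres. At L4, this selects mainly gut granules and leaves out the weakly labelled droplets.
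5. Apply that threshold to both lines and count objects in three dimensions. A granule spanning several slices should be counted only once.
6. Inspect the outlines with the genotypes hidden, and split touching puncta. Otherwise, clustering could look like a loss of granules.
7. Compare counts per animal, since puncta within one worm are not independent replicates. Report them as bright C1-BODIPY-C12-labelled gut granules in live L4 larvae.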